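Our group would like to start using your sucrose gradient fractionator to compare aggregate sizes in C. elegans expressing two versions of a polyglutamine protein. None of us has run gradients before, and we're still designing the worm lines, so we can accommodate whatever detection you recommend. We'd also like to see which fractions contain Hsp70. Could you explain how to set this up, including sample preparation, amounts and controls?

I'd give both proteins the same fluorescent tag, such as YFP, in single-copy insertions at the same site, and detect them with anti-GFP. Confirm that they aggregate at that expression level, then pilot these conditions.

1. Collect about 5,000 to 10,000 synchronized adults per sample, matching age and temperature. Wash off bacteria and freeze in liquid nitrogen.
2. Grind frozen and thaw into 50 mM HEPES pH 7.4, 100 mM NaCl, 0.5% Triton X-100 and protease inhibitors. Deplete ATP with apyrase to preserve Hsp70 binding.
3. Clear at 500 g for three minutes, since harder spins remove inclusions. Save input and debris samples.
4. Layer 0.5 to 1 mg of protein in 300 µL onto a 10 to 50% gradient. Try two hours at 35,000 rpm and 4°C in an SW41 or equivalent, shortening the run if most signal pellets.
5. Collect twelve 1 mL fractions plus the pellet, recording A254 so ribosomes provide size landmarks.
6. Blot equal volumes for GFP and Hsp70, using an antibody validated for worm HSP-1. Add a filter trap for SDS-resistant aggregates, which stick in gel wells.

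Run three biological replicates with short-polyQ and nontransgenic controls. Hsp70 also associates with ribosomes, so confirm binding by GFP pulldown. Practice on spare wild-type lysate while you build the lines.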